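A reagent acts only on the material it reaches, so anything sheltered from it goes undercounted. Cellulose, for example, is measured by breaking it into glucose with acid. The customary hour of soaking suits fine powders but leaves some coarse ones partly undissolved, probably because acid seeps slowly into their packed grains. The analyst then reports too little cellulose.

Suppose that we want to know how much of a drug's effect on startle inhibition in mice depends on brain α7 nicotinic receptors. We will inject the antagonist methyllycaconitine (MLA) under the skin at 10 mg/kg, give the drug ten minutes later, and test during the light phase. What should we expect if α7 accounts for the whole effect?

Like the acid, MLA starts outside its target's shelter, here the blood–brain barrier, and receptors that it misses go uncounted like the undissolved grains. The drug's effect could therefore survive almost intact, suggesting that α7 contributes little.

At this dose MLA may occupy only about 16% of brain α7 receptors, which under simple competition raises the agonist requirement just 1.2-fold. An unchanged response would be inconclusive. Some laboratories do obtain blockade, so check under your own conditions.

A powder can be milled, but in a living mouse we change the reagent. Select it by brain occupancy, measured with your route and timing. Subcutaneous NS-6740 at 10 mg/kg can reach about 98%. Verify that it blocks a known α7 agonist without itself altering startle inhibition.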